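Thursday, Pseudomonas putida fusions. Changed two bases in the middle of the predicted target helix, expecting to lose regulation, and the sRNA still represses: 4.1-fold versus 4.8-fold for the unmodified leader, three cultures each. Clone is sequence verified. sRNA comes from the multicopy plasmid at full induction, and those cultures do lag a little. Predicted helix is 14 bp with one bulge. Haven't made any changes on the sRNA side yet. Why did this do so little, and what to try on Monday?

Most likely the remaining 12 pairs are enough when the sRNA is this abundant. With three cultures, 4.1 and 4.8 may not even differ. You could also have missed the critical seed, a second site could be carrying the repression, or the growth lag could be lowering the reporter nonspecifically.

On Monday, run both fusions across five inducer levels, from none to full, alongside empty vector and an unrelated fusion, and compare at matched OD. If the mutant loses repression at lower induction, excess sRNA was masking the defect. If the unrelated fusion drops too, use a dose that doesn't slow growth.

Order primers now for a three or four base change in the longest G-C rich stretch, sparing the ribosome binding site and avoiding new G-U pairs, plus the matching sRNA mutant. Scan the leader and early codons first for another match to those sRNA bases. If there is one, change the sites singly and together, since losing or rescuing repression may take both. If the leader still stays repressed, look for a missed site by truncation.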